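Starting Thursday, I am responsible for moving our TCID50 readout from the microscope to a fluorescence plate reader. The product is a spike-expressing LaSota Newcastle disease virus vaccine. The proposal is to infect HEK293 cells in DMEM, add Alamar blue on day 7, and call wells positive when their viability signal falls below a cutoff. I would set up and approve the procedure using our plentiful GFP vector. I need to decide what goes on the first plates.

The cells and the test virus matter more here than the reader. Spike-expressing LaSota reads lower on HEK293 in DMEM than on Vero in VP-SFM, whereas the GFP vector gives similar titers on both by day 7. I could get beautiful reporter plates and still approve a weak vaccine assay.

I can't count on the dye to close that gap. Alamar blue gives titers similar to visual scoring, adding objectivity with no demonstrated gain in sensitivity. If the vaccine infects or spreads less well on HEK293, better scoring would not help anyway.

So I'll seed 15,000 Vero cells per well in 100 µL VP-SFM with 4 mM GlutaMAX. The next day I'll replace that with 100 µL of tenfold vaccine dilutions in medium containing 1 µg/mL trypsin, keeping uninfected wells as the viability baseline. After incubation at 37 °C in 5% CO2, I'll inspect on days 4 and 7, add the dye, and calculate by Spearman–Kärber. Thursday's plates will be Vero in VP-SFM, and I'll judge the reader procedure with the spike vaccine.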